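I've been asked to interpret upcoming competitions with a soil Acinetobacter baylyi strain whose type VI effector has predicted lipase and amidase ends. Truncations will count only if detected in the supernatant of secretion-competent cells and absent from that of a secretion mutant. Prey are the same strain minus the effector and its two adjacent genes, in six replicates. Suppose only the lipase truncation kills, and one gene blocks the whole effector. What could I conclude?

The obvious worry is that truncation prevents export, but our supernatant requirement takes care of that. What remains is that I'd be judging an activity absent using a target never shown to respond to it. An unresponsive target gives the same counts as a useless enzyme, and offers a protective gene nothing to rescue.

Our target is the producer, assumed vulnerable because two genes are gone. I could assign the lipase its partner, but dismissing the amidase and the other gene might discard a real pair. In Aeromonas, a functional, delivered domain can spare kin that lack its immunity protein. Nobody knows why, so I can only suspect it here.

To find out, I'll check whether the amidase harms E. coli when directed to the periplasm. If so, I'll repeat the competitions with E. coli carrying no candidate, either one or both. The attacker must lose all its native antibacterial effectors, while still secreting Hcp, before receiving our constructs, or background killing will swamp the comparison. Amidase killing that only the second gene prevents would establish the missing pair. If neither species dies, I'll try other prey or conditions before writing "inactive".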